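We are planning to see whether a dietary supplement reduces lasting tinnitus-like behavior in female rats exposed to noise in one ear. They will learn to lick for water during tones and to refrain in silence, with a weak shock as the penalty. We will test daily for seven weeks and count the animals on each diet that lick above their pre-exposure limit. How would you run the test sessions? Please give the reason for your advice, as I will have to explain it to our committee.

The tempting approach is to withdraw the shock after exposure and keep the old limit, but that limit may no longer identify affected animals. In shock-free sessions a week or more apart, even shams exceed it. Daily shock-free testing is not established.

Keep the final training schedule instead. Use each rat's lowest effective 1-second shock, spare the first 2 seconds of silence, and shock at most half of silent licks, up to ten per session. Give trained shams on each diet the same schedule and timetable. Classify once behavior stabilizes, aiming for weeks five to seven.

Tell the committee that many exposed rats keep their tinnitus-like licking under this schedule while shams stay suppressed. Why shams stay suppressed is unresolved: it may be the shock, or it may be daily practice. The shock-free finding also rests on few animals.

All this comes from adult males exposed awake in both ears, so check it in your females with one-sided exposure. Keep your limit if their shams respect it, and otherwise count against the time-matched sham range.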